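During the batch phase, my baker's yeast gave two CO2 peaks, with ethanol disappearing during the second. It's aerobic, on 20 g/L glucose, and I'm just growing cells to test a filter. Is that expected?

Yes, that is the normal diauxic pattern for baker's yeast on 20 g/L glucose, and nothing needs fixing. At that sugar concentration, the yeast ferments even with plenty of oxygen, which is known as the Crabtree effect. The first CO2 peak comes from fast growth on glucose with ethanol production. The dip marks glucose running out while the cells adapt, and the second, usually broader peak comes from slower respiratory growth on the ethanol.

For your filter test, I would proceed like this:

1. Let the second peak finish. A sharp fall in CO2 together with a rise in dissolved oxygen tells you the ethanol is gone. Expect roughly 2 to 3 g/L dry weight after the glucose phase and around 6 to 8 g/L at the end, depending on medium and aeration.
2. Measure dry weight or optical density just before testing, so you know what load the filter faced. Use the cells within about a day, since lysis debris from an old culture adds to fouling.
3. Record the filter's flow with water or cell-free medium at a fixed pressure as your baseline.
4. Run the culture at your intended flow rate and watch for rising pressure or falling flow. Keep antifoam to a minimum, because it can foul membranes and make a good filter look poor.
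5. Check retention early and late in the test. Spin down 10 to 50 mL of filtrate and look for a pellet, or plate some on YPD for two days at 30 °C for a more sensitive check, since clear-looking filtrate can still contain cells.

If you only need to know whether the filter leaks, you can test straight away, as there are already plenty of cells. If you want to know how it copes with a dense culture, follow the batch with a slow glucose feed, or spin the cells down and resuspend them at your planned working concentration.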